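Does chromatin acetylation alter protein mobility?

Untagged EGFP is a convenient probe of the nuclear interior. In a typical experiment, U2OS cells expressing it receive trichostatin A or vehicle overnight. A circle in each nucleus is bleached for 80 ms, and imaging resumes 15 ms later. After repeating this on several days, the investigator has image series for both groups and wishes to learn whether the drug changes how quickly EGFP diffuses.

The familiar formula assumes one species and an instantaneous bleach. Movement during the bleach lowers its estimate, and so does any slow pool, whose members stay illuminated and bleach more completely. A few percent of slow molecules in one group can thus pass for a change in everyone's mobility. Whether free EGFP has such a pool remains disputed and must be examined in each system.

Solve ∂c/∂t = D∇²c − k(x,t)c within a reflecting nuclear boundary, through the 80 ms bleach and 15 ms gap. Choose the bleaching rate k to reproduce the first image, and normalise the output like the measurements. Fit each group with one component, tail included, and average the residuals across nuclei, watching the first frames.

Then try two summed pools, initially uniform at 1 − f and f. Use several starting guesses near 50 µm²/s, 1 µm²/s and f = 0.05. Accept the addition only where it eliminates a repeatable misfit. Finally, compare the fast D and the slow fraction f as separate quantities, bootstrapping over independent experiments.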